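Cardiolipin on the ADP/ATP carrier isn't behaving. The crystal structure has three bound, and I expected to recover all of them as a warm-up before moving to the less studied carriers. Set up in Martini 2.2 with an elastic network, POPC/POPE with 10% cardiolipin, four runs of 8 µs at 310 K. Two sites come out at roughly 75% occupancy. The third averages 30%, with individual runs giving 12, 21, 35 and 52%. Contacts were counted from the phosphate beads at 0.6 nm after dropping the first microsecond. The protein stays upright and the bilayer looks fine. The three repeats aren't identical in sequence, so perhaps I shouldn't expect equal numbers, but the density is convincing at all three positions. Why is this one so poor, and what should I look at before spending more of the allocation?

My best bet is that the third site is undersampled. Cardiolipin can stay bound for microseconds, so 12 to 52% could reflect just a few arrivals and departures. The repeats needn't match, and density in a cold, detergent-solubilised sample doesn't imply equal affinity, but your 30% is too uncertain to interpret yet.

First, plot occupancy against time for each site and run, coloured by lipid identity. Late arrivals followed by long stays point to sampling, and the fix is longer runs. Repeated arrivals with quick departures suggest that the site is weak in your model.

In that case, suspect the local structure. Overlay the three repeats and check for missing side chains, wrong charges, or a chain break in the matrix loops, and repair what you find. Then look for a bulky side chain folding into the pocket, since the elastic network only holds the backbone. If it stays put atomistically, restrain it to its crystal orientation throughout the run. These sites also rely on backbone hydrogen bonds and helix dipoles, which Martini 2.2 represents poorly, so a site with less help from basic residues may come out too weak.

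If the trace flickers while the same lipid stays nearby, the problem is your counting. A 0.6 nm cutoff is tight for a shifted headgroup. Use equivalent residues at all three sites, try dual cutoffs of about 0.55 and 1.0 nm in PyLipID, and compare the phosphate density with the crystal positions.

Once the structure checks out, I'd spend a little on four runs of 2 to 3 µs with cardiolipin placed in all three sites. If it stays, slow entry is the likely explanation, and you can extend until bound and empty starts agree. If it consistently leaves only the third site, try a few hundred nanoseconds of atomistic simulation from the crystal pose. Retention there would point towards a Martini limitation, which is worth knowing before you trust a weak site on the other carriers.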